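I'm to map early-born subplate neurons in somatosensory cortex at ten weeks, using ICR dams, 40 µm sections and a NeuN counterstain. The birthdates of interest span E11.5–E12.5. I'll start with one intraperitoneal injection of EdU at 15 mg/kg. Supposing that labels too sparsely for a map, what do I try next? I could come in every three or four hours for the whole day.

That would mean treating a pregnant animal over and over, when everything I measure depends on her later delivering and raising the litter. A series chosen to catch every cell can be more than the pregnancy or the nursing will bear, and the cost only shows after the dosing is finished.

Here I'd be buying S-phase coverage with the animals I need at ten weeks. I couldn't work out the limit from cell-cycle times. It's simply known that four-hourly injections at this dose lose nearly all pups to stillbirth or abandonment in my window, although about 60% grow up if the series comes a day earlier. Nobody has separated EdU toxicity from handling stress.

So survival sets my schedule, and coverage gets measured afterwards. I'll give four injections of 15 mg/kg, at noon on E11.5, 18:00, midnight and 06:00. That allows viable pups, though I have no percentage to rely on, so I'll follow pilot litters through nursing. At birth I'll compare labeling with a single-injection control, looking for about five times the density.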